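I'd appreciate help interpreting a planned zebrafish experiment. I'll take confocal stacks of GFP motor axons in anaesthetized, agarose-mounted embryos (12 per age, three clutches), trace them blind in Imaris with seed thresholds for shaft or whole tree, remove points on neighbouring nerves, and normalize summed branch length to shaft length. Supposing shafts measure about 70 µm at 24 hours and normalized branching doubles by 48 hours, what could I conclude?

Your ratio depends on both the traced branches and the shaft, so it is worth asking what could distort each. Imaris can place seeds on the surface of a thick shaft and join them to the centreline as false branches. With a shaft roughly 1–2 µm wide, however, each stub would add only about a micrometre. If the starting ratio were, for illustration, 0.5, a false doubling would need at least 35 µm of extra stubs, and more on a longer shaft. That means dozens per axon, preferentially at 48 hours, forming an obvious comb in the overlay you already inspect to remove neighbouring nerves. A few stray points could shift the ratio slightly but are unlikely to double it.

The denominator could mislead if shafts became shorter, but 70 µm is plausible for a ventral motor axon at 24 hours, and it should lengthen over the next day. Normalization therefore understates the absolute growth. If the shaft lengthened by half, a doubled ratio would mean three times as much branch length.

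You could conclude that the motor arbor becomes substantially more elaborate between 24 and 48 hours, with branch length growing faster than the shaft. Report both raw lengths alongside the ratio, and add branch counts if you want to distinguish more branches from longer ones. If your GFP line also labels the later-growing secondary motor neurons, describe the result per motor nerve, since several axons will share the shaft.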